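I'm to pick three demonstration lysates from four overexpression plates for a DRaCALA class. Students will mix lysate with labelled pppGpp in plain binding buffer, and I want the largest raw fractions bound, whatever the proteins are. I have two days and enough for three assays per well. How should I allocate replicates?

Isotope decay is no concern over two days, especially for a ratio measured within each spot. I do notice that one pass will decide what gets repeated, and such shortlists shed faint but real cases. In brain imaging, masking dim voxels similarly discards cortex darkened by EEG equipment. Here, selective binders might sink among the signals of GTP-binding proteins, which is probably why an extra library pass with 100 µM GTP can uncover them.

That would matter for a list of targets. But any lysate needing GTP to stand out isn't among the strongest in plain buffer, so finding it couldn't change my choice. I'll run everything once without competitor, repeat the top ten twice tomorrow, and take the three highest means.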